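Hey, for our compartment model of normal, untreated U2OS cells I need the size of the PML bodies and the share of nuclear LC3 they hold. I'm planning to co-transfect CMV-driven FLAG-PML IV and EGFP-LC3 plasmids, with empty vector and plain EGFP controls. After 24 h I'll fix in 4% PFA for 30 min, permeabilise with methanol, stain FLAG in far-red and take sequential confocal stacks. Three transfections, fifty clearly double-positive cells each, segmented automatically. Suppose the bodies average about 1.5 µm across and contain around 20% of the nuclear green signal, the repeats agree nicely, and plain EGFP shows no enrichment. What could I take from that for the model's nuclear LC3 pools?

Very little quantitatively, I'm afraid. You could say that EGFP-LC3 can be recruited to bodies built from excess PML IV, but neither 1.5 µm nor 20% belongs in a model of untreated cells.

PML is the scaffold of these bodies, so driving it from CMV enlarges the very compartment you are measuring and adds binding sites. Native bodies are typically about 0.2–1 µm across, and a 1.5 µm sphere has 27 times the volume of a 0.5 µm one. As a rough illustration, fifteen 0.5 µm bodies occupy about 0.1% of a 1,000 µm³ nucleus, so even tenfold enrichment would hold only about 1% of its LC3. Plain EGFP shows that recruitment depends on LC3, but cannot show that it happens at normal PML levels, and your repeats all share the overexpression.

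I'd stain endogenous PML and LC3 in untransfected cells, using LC3 knockdown to check specificity and super-resolution for the sizes. Until then, leave the body-bound fraction as a free parameter that can go to zero.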